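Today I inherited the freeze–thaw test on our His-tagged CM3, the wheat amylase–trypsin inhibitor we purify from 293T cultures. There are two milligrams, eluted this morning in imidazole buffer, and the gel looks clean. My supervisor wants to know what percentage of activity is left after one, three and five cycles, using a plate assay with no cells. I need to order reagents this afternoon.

My instinct is to order trypsin and amylase, but this is a lone recombinant subunit. Human-cell CM3 may block neither, and Pichia-made CM3, CM1 and 0.19 have the same shortcoming. If today's protein scores zero, I cannot measure a loss. I will order yeast α-glucosidase, the best-supported target for CM3 from this host, with its substrate and acarbose.

After removing the imidazole, I will preincubate 50 µL of each dilution with 50 µL of enzyme (about 0.1 U/mL in 100 mM phosphate, pH 6.8) for 15 minutes at 37 °C. Then I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and track 405 nm for 20 minutes. Inhibition is one minus the ratio of sample slope to buffer slope, both blank-corrected.

Little evidence backs this target, so the cycling waits until unfrozen CM3 gives a dose response, acarbose works and a mock purification is inert. A flat curve would send me to another α-glucosidase source first. Once I have a baseline, each treatment gets reported as 100 × IC50(fresh) / IC50(thawed).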